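Dear student,

What a reagent cannot reach, it cannot report. A dye used to identify dead Halobacterium cells misses some, which are then counted as alive. Salt weakens the dye, but the microbe's protein jacket probably also keeps it from the DNA inside.

Coarse cellulose suggests the same difficulty. Analysts dissolve it in acid and measure the sugars released, but tightly packed grades yield too little glucose, probably because the acid hasn't worked its way through. Now consider your project.

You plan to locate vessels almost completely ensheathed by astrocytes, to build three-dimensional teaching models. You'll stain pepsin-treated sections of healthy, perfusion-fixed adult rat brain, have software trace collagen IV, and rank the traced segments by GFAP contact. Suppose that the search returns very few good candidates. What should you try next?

You are seeking the most enclosed objects with a probe that enclosure might exclude. The astrocyte sheath could hinder your antibody as jacket and packing seem to hinder dye and acid, though this is untested. You might wrongly decide that ensheathed vessels are rare.

Indeed, rat segments richest in GFAP often show scarcely any collagen IV, so the mask discards them and understates coverage. Since loosening with pepsin doesn't solve this, trace an independent label, perhaps a cold-perfused fluorescent dextran–acrylamide cast. In mice, tomato lectin can be patchy and fluorescent gelatin can reduce GFAP-positive area, so before searching again, verify that your label runs through the sheaths and preserves their staining.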